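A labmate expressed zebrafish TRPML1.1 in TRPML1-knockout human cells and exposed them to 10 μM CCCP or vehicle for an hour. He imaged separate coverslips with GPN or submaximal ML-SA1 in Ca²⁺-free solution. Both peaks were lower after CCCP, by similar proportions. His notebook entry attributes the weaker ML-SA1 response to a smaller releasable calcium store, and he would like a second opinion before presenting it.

His reading is sound. Store size can mislead when oxidants persistently sensitize mammalian TRPML1, because greater opening can raise the ML-SA1 peak even as leak lowers the GPN peak. These cells carry zebrafish TRPML1.1 instead, which responds to the agonist but is insensitive to oxidants. The agonist response should therefore roughly follow the available Ca²⁺, as it does here. He can present each baseline-subtracted peak relative to vehicle and describe the matching declines as consistent with a reduced store, bearing in mind that GPN measures content only approximately.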